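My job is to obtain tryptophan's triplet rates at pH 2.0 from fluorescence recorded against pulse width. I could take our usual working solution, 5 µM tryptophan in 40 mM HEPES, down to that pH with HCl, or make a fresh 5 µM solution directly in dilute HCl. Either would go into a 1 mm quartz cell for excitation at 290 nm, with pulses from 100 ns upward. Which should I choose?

The usual ultraviolet worry is inner filtering, but 5 µM tryptophan over 1 mm absorbs well under 1% of the light. What interests me more is that the two media reach the same equilibrium at different speeds. That would hardly matter in a dim, steady measurement. A strong pulse, though, can push a population off balance, and if it readjusts while the process I'm timing is under way, I record the sum of the two.

At pH 2, I have a mixture of cations, with a 1 ns lifetime, and brighter zwitterions, at 3 ns. Excitation probably makes the carboxyl group more acidic, and so feeds the brighter form. With only HCl present, exchange runs at around 0.8 µs⁻¹, uncomfortably close to a triplet decay rate that I'd put near 0.7 µs⁻¹ from its neutral value. The simpler solution would give me too little triplet, or none.

So I'll acidify the working solution. Tryptophan in bare acid gains fluorescence over about 0.5–10 µs, masking the triplet relaxation, and 40 mM HEPES reduces that gain to insignificance. Its usual buffering range is beside the point, since its role here is evidently to pass protons back and forth quickly. For a new batch I'll need 0.477 g per 50 mL, titrated before making up to volume. I'll also compare 0, 10, 20 and 40 mM at my top irradiance. A leftover rise can sit unseen inside a decay, so I want the last two curves to agree before I fit any rates.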